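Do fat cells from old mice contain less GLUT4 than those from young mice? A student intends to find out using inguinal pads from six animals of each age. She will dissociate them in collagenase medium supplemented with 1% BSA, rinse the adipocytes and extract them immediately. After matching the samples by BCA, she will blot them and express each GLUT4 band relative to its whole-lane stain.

Follow the medium that travels with the cells. At 1%, it contains 10 µg of BSA per microliter. Suppose the cells supply 50 µg of protein and retain albumin equivalent to just 5 µL of medium. Half the extract is then albumin, which BCA and the stain both include. In general:

measured ratio ≈ true ratio × cell protein/(cell protein + albumin).

Her result would be halved with no biological change, and unequal retention between ages could create or conceal a difference. The numerator is vulnerable too, because antibodies can stick to albumin roughly 10 kDa above GLUT4.

Rinsing shrinks the albumin term, but three further rounds can still leave enough for both distortions. The dependable way to eliminate the term is to remove its source. As her cells go directly into lysis buffer, she should dissociate and rinse them entirely without BSA, then normalize as planned.

The expectation that this costs few cells is only weakly supported. She can test it by dividing pooled fat between the two recipes, comparing yields and probing for BSA.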